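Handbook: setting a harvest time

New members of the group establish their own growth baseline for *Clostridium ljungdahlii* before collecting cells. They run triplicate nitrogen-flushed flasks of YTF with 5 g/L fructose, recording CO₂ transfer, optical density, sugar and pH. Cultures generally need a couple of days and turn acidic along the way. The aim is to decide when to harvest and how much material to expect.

Most people first average the endpoints and put the slow finish down to acid. However, plain YTF lacks sufficient iron for this bacterium, and matching flasks that consume all their sugar can all be equally starved.

1. **Look at the rate curve first.** A prolonged flat stretch while fructose is present reveals a restriction that endpoints hide.
2. **Run a flask without fructose, avoiding carryover.** This keeps you from mistaking an early peak on yeast extract and tryptone for growth on sugar.
3. **Add 5.6 mg/L iron(II) sulfate heptahydrate.** This 20 µM supplement matters most. Expect about one day of cultivation instead of two, and over half as much biomass again. Doubling the complex ingredients merely delays the shortage.
4. **Keep an unsupplemented flask from the same inoculum.** The dose is based on sparse data, so check it whenever you open new ingredient lots.
5. **Set the harvest time after the flat stretch has gone.** A rate that climbs until sugar depletion shows that carbon ends the batch. If flattening persists, screen other nutrients, then pH and products.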